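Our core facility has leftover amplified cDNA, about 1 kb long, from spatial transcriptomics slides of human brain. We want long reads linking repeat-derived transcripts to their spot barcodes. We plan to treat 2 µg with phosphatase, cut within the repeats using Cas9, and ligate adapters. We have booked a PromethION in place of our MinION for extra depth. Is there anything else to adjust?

Yes, seal the cDNA's 3′ ends before the phosphatase step. Spatial cDNA is still short amplified DNA, and yours has roughly 6 pmol of ends (3 × micrograms ÷ kilobases). Their hydroxyls remain after dephosphorylation and probably attach to adapters without joining the motor-bearing strand. Over half the pores can then sit in the adapter state. The fault travels with the library, so a larger flow cell should waste a similar share.

Treat your 2 µg for two hours at 37 °C with 20 U terminal transferase in 50 µL of its buffer, including 0.1 mM ddGTP and 0.25 mM CoCl₂. The added nucleotide has no 3′ hydroxyl to tail or ligate. Stop the reaction with 20 minutes at 75 °C and clean on beads.

After dephosphorylating and cutting, digest Cas9 with thermolabile protease and inactivate the protease before tailing. This frees the shielded fragment, which may carry your barcode.

Support comes only from abundant repeats on R9.4.1 pores, so try one sample and look for near-zero adapter occupancy early in the run.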